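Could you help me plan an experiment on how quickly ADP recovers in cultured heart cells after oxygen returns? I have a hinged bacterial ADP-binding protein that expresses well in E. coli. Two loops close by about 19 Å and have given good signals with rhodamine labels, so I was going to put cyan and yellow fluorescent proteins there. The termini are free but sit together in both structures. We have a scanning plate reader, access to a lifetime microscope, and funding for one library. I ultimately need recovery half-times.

Your half-times depend on getting a responsive sensor, and I would spend that library on the termini. Tolerating rhodamine does not mean the loops will accept two whole proteins, which may disrupt folding or closure. Adjacent ends can still respond, probably by reorienting the fluorophores. In E = 1/[1 + (r/R0)^6], R0^6 scales with the orientation factor κ², so efficiency can change at constant separation r.

1. Build donor–linker–intact binding protein–linker–acceptor, with exchangeable fluorophore cassettes.

2. Cross every native and circularly permuted donor with every such acceptor. Five of each makes 25 pairs. Permutation changes how each fluorophore is presented, and you cannot reliably predict the winners.

3. Collect full emission spectra from live bacteria before and after metabolic inhibition, alongside an established sensor as a control. ATP changes too, so this does not establish specificity.

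4. Keep clones whose donor and acceptor peaks change reproducibly in opposite directions. Accept falling FRET as readily as rising FRET, and reject even large intensity changes without that signature.

5. Vary each linker independently over three, five and seven residues. Give rigid polyproline linkers low priority.

6. Verify reversible transfer with E = 1 − τ(sensor)/τ(donor alone). The lifetime shift may be only a few tenths of a nanosecond.

7. Titrate purified sensor with ADP, ATP and mixtures that include millimolar ATP. Fusion can alter selectivity enough for ATP to abolish the ADP response. If it does, you cannot report your traces as ADP concentration.

8. Recalibrate in the heart-cell cytosol, since affinity and signal range can change with location. Fit half-times only to calibrated traces.

The evidence for preferring termini is narrow, and your screen will show whether it holds for this protein. If nothing responds, try insertions in exposed loops away from the binding pocket.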